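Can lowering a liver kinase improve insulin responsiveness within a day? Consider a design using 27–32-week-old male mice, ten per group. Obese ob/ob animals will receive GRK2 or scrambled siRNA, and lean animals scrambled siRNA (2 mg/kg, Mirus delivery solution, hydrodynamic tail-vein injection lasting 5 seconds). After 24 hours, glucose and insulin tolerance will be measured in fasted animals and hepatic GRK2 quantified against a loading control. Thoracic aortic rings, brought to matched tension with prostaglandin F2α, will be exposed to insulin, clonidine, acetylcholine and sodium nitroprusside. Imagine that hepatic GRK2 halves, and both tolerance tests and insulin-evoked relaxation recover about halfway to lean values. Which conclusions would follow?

Hydrodynamic injection delivers a large volume faster than the heart can pump it onward. The fluid backs up from the vena cava into the hepatic veins, stretches the fenestrated sinusoids and briefly permeabilises hepatocytes, which take up far more siRNA than other cells do.

Might the siRNA also silence GRK2 in the aorta and improve relaxation directly? It would have to enter the vessel wall in quantity, but the aorta lies beyond the lungs and escapes the venous pressure surge. Unpackaged siRNA left in the blood crosses membranes poorly and is rapidly degraded or filtered by the kidneys. Some reaches other organs, but meaningful silencing in aorta, skeletal muscle or fat is unlikely, so the liver is the reasonable site of action. The stress of injection is shared by the scrambled controls.

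The results would therefore support the conclusion that halving hepatic GRK2 improves glucose tolerance and insulin responsiveness within a day in obese male mice, removing about half of the deficit. Better insulin-evoked relaxation at matched tension would indicate that the benefit extends to the aorta, most likely as a consequence of the change in the liver. If nitroprusside responses are unchanged, that gain lies in the endothelium rather than in smooth muscle sensitivity to nitric oxide. Improvement with clonidine but not acetylcholine would further point to Akt-dependent activation of nitric oxide synthase.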